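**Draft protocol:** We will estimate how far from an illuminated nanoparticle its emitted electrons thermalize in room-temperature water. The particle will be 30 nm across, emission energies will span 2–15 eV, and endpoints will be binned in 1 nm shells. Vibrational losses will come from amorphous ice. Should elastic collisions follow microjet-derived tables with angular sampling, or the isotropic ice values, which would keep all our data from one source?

**Comments:** One option gains its tidiness by taking everything from a proxy material. A proxy that serves well for one property need not serve for another, because each responds differently to the sample's state and to the way the measurement is interpreted.

Ice remains useful for vibrational losses, but its elastic values can leave electrons heading one way for too long, even when correctly applied as momentum-transfer cross sections. Why is unresolved. Your whole range lies below 20 eV, where the discrepancy is greatest, so you could overfill the outer shells and underestimate the electron concentration beside the particle. A scale factor that mends one energy leaves others wrong. Take the first option, and verify it, because experience elsewhere is mixed.

1. Convert the liquid elastic mean free paths using σ_el = 1/(nλ_el), with n = 33.4 nm⁻³.
2. Draw polar angles from the matching differential cross sections, weighted by sin θ, and draw azimuths uniformly.
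3. Confirm that σ_el(1 − ⟨cos θ⟩) returns the liquid momentum-transfer cross section, roughly 3–10 times smaller than σ_el.
4. Before adding the particle, compare with photoinjection distances below 2.5 eV and the radiolysis root-mean-square separation of 7–8 nm at 8–14 eV.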